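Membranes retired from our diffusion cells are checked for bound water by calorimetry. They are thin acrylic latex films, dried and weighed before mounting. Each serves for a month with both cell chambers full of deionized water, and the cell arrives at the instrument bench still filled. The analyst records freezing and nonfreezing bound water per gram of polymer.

1. Load the membrane straight away. Dry films need about a week underwater or their bound water reads low, but a month in the cell has already provided that.
2. Seal it hermetically and weigh it, because wet minus dry mass gives total water.
3. Homogenize by heating, cooling and heating, then measure on cooling, where free and freezing bound water separate.
4. Convert both peak heats to masses with a stated crystallization enthalpy. Obtain nonfreezing water by difference, since it gives no peak, and divide by dry mass.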